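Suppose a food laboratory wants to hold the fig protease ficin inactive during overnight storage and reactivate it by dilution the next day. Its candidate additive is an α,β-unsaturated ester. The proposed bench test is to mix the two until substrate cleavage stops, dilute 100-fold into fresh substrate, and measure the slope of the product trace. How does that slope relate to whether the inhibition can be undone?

At fixed substrate concentration, the slope is proportional to working enzyme. After preincubation for time t, a vehicle control gives v₀(t) = kE(t), where E(t) is the enzyme surviving storage and k is a constant. Assuming similar background decay, the treated sample's final steady slope is v(t) = kE(t)R(t), where R(t) is the fraction recovered. Hence R(t) = v(t)/v₀(t), and ageing cancels only when both samples are equally old.

Now consider what stopped cleavage reveals. Occupied enzyme is silent whether or not dilution would free it, so the moment of silence says nothing about when R(t) stops changing. With cathepsin L, some such esters silence the enzyme within 30 minutes, while R is substantial at 1 hour and near zero at 12. Ficin may do likewise, so R must be measured twice, starting with 1 and 12 hours if both ingredients keep.

Reversible inhibitors can also give a falling R. A fall therefore calls for prolonged dialysis and mass spectrometry, with irreversibility requiring lasting inactivity and a retained adduct.

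The laboratory should accept the additive only if R stays high through the full storage period.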